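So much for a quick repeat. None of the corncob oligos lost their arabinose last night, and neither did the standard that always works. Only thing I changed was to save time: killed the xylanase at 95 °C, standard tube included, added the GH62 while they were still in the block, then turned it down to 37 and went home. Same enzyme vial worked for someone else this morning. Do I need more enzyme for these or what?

No, you almost certainly cooked the GH62. A block takes tens of minutes or longer to cool from 95 °C, and most of these enzymes unfold within minutes at the top of that range. Your standard got the same treatment and failed too, while the vial still works, so there is no reason to blame the corncob oligos or the dose.

You can probably rescue last night's tubes, because the oligos tolerate that much heat in ordinary digest buffer.

1. Spin the tubes to collect the condensate and replace any lost volume with water. If there is a pellet of denatured protein, move the supernatant to a clean tube.
2. Make sure the liquid is at 37 °C or below, then add your usual amount of fresh GH62 to every tube, including the standard.
3. Set up a fresh standard alongside, and keep a little of each sample without new enzyme for comparison.
4. Incubate for your normal time. Check the standards after an hour or two if you can, so that you know it is working before you leave.

If both standards convert, carry on as usual. If only the fresh one does, check the pH of the old tubes and start again from fresh aliquots. I would also remake any that show signs of microbial growth or have lost oligos after their warm night. Should both standards convert while a few corncob peaks remain, those are probably resistant structures, such as arabinose capped with xylose, and extra GH62 is unlikely to shift them.

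Next time, give the xylanase its ten minutes at 95 °C, put the tubes on ice for two or three minutes, spin briefly and then add the GH62. Having a second block or an incubator already at 37 °C makes this nearly as quick as your shortcut.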